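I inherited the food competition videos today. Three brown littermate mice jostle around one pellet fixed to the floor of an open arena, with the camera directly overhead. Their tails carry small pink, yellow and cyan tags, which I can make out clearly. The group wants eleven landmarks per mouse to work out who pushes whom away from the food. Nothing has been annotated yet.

Most people would open a multi-animal DeepLabCut project, and that was my first thought too. But the pushing happens when all three bodies overlap, exactly where that pipeline fails to assemble its detections and leaves holes. I couldn't expect to label my way out of that.

What I have is a fixed cast that I can tell apart by eye. So I'll treat the trio as one animal with 33 parts, using `multianimal=False` and names like `pink_nose` and `cyan_leftear`. Every name then gets a coordinate in every frame. No skeleton link will cross between mice.

I'll annotate all three by tag, mostly at the pellet, adding about 200 frames at a time until held-out accuracy flattens.

This hasn't been tested widely, so I'll train the multi-animal version on the same annotations too. My yardstick will be correct points over all hand-labeled points, for crowded and quiet scenes separately. Dividing by predicted points would hide the holes. Forced guesses can land badly, so I'll also flag sudden jumps and impossible body lengths.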